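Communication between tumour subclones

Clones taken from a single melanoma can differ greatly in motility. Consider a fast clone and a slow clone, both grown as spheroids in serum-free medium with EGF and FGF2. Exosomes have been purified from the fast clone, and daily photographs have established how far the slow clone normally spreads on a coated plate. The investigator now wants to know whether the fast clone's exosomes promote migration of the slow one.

The customary test compares spheroids with and without added exosomes, but it can miss real activity. The slow clone already has its own exosomes and abundant growth factors, so it may have no room to respond. The first experiment should therefore lower that supply and then replace it.

Titrate GW4869, an inhibitor of exosome biogenesis, around 10–20 µM. Select a dose that reduces vesicle release per cell and preserves viability throughout the assay. With DMSO matched, prepare vehicle plus plain liposomes (A), vehicle plus donor exosomes (B), inhibitor plus liposomes (C), and inhibitor plus donor exosomes (D). Supply 10 µg/mL exosomal protein from untreated donors at plating and every 48 hours, maintaining the inhibitor. Photograph daily for up to seven days and normalise areas to time zero.

The primary comparison is the rescue, D − C. Test (D − C) − (B − A) across independent experiments to see whether suppression revealed a response. Rescue shows that donor exosomes support migration when the recipient's supply is low. It does not establish that they accelerate untreated cells, and saturation remains an unproven explanation.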